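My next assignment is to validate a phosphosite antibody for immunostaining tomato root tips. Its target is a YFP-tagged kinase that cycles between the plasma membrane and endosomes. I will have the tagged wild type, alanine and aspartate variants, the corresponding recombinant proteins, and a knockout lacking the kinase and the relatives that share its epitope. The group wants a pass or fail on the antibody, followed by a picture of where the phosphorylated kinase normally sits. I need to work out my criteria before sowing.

The usual test would demand staining wherever wild-type YFP is brightest and none in either variant, but that test can fail a good antibody. In Arabidopsis roots overexpressing YFP–D6PK, the phospho-S310/S311 antibody leaves wild-type plasma membranes unstained, stains the aspartate mimic there, and detects internalized wild type after brefeldin A (BFA). That pattern is unproven for my tomato kinase, so I will use the D6PK procedure as a starting point.

First, I will blot wild-type, λ-phosphatase-treated, alanine and aspartate proteins together, making sure my wild-type material is phosphorylated. I need a signal that phosphatase strongly reduces and that the alanine variant lacks. If the aspartate protein binds, I will stain that line as a detection control, which says nothing about phosphorylation. If it does not bind, it can remain a negative.

Next comes the comparison that matters most. I will treat wild-type roots with 10 µM BFA for 30 minutes beside a solvent-only mock, checking by YFP that this kinase really moves inward in tomato. After fixing and staining, I will measure the correlation between antibody and tag. For D6PK it rises from moderate to strong, and I will look for a similar gain.

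The knockout will get the same treatment and imaging settings. Any internal signal it gains cannot come from my target.

The question of normal location needs more, because phosphorylation could arise during the drug treatment. I will prepare membrane and soluble fractions from mock and treated roots with phosphatase inhibitors, probe for phosphosite and tag, and look for a phosphatase-sensitive band that is present without BFA.

If the blot shows phosphate dependence, and treated wild type gains internal staining that follows YFP while the knockout gains none, I will pass the antibody, even with blank wild-type membranes and a stained mimic.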